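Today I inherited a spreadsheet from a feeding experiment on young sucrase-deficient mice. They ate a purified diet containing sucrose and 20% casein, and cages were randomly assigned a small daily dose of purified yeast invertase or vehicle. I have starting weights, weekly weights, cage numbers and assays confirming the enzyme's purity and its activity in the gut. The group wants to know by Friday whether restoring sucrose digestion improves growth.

Data like these arise when an animal lacks a digestive enzyme and someone supplies it by mouth, so the treated group receives a little extra protein along with the activity. Could that protein matter? It could if the defect kept the animals from reaching their dietary protein, as with larvae unable to open leaf cells. Then I would expect even boiled enzyme to help, and I would want both that control and an unrelated protein at equal mass before crediting catalysis.

But these mice eat 20% casein, and digesting casein does not require sucrase. Both groups already have plenty of usable protein, so the invertase is negligible as food. Vehicle is a suitable comparator.

I will do the standard analysis, fitting weight against time, treatment and their interaction, with random effects for cage and mouse. After checking the residuals and the shape of the growth curves, I will report the difference in weight gain with a 95% confidence interval. If the treated mice gain more, I will attribute it to restored sucrose digestion.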